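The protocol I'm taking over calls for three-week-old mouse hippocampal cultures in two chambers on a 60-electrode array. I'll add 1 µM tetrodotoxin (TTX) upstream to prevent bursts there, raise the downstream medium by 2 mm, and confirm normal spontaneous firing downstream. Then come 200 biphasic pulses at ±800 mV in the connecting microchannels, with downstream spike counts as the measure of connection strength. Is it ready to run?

This asks one part of a cell to be inexcitable while a nearby part, in connected fluid, fires on command. Whenever a drug can block the thing being tested, everything rests on its confinement, and a control taken somewhere else says little about the place at risk.

My place at risk is the axon over the stimulating electrode. My control is the downstream network, which can fire happily without that axon. Upstream TTX cuts evoked responses to around a tenth even against a counterflow, probably by reaching the stimulated segments, while spontaneous firing carries on. The cultures would pass my check and I'd record strong connections as feeble.

It isn't ready. The upstream network should be silenced at its excitatory synapses, leaving the axons able to conduct. I'll swap TTX for CPP plus CNQX, 50 µM each, retain the 2 mm difference, and ignore the first 20 minutes after handling. I'll also add a sham exchange and run the pulse train before dosing. The new pass criterion is that evoked bursts disappear upstream while evoked counts downstream stay near baseline.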